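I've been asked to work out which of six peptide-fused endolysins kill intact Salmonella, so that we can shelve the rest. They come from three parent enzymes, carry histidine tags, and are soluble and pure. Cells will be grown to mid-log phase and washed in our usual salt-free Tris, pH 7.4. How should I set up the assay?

Most people would worry about precipitated protein, but these preparations are soluble. What bothers me is that six different molecules could end up being judged in whatever liquid the cells were washed in. Any single condition lies nearer to some candidates' working ranges than others', and the distant ones look useless. Crystallographers meet this when a charged inhibitor fails to bind at the pH where their crystals grew, yet binds in a more acidic soak.

If I default to the wash buffer, I could shelve a working enzyme. A fusion can leave viable counts untouched in salt-free Tris at pH 7.4, yet kill in HEPES at that pH or in Tris at 8.0. Nobody knows why, and the evidence is too narrow for me simply to adopt HEPES.

So I'll test all six in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, checked at 37°C. I'll start with a million CFU/mL, give every condition a storage-buffer control, and neutralize and plate at 0, 1, 3, 6 and 12 hours. Only fusions that fail throughout get shelved.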